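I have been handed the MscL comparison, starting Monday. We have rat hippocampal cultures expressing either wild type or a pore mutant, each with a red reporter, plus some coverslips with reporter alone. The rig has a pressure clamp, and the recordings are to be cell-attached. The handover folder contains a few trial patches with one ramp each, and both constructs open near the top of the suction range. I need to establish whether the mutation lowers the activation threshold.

Those trial patches can't settle it. A fresh patch often gives a partial response, just a burst of little events, probably because the cytoskeleton resists stretch. Its threshold can be high for either construct. I need the full responses that tend to come after repeated suction: bigger, smoother currents that end abruptly when I let go. If I dismissed that change as drift, I could put a sensitive mutant's threshold at almost twice its full-response value.

My plan is as follows.

1. I'll use matched 6–10 MΩ pipettes and settle the ramp speed, rest time and cycle limit in a pilot. Ten cycles is my starting guess, since nobody has established an optimum.
2. I'll take each ramp to about 150 mmHg without stopping at flickers, release, wait for recovery and repeat until I have several full responses or reach the limit.
3. With construct and pressure masked, I'll label every sweep by shape and drop any that fail to regain baseline.
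4. I'll take the measured pressure at the first evoked current or clear bend in the trace as threshold.
5. Each patch gets separate partial and full averages, because mixing them would shrink the effect. The main comparison uses full averages, with one value per cell.
6. I'll also tabulate partial thresholds, cycles to conversion and the share of patches that never convert. Their full-threshold entries stay blank.

Could I simply be damaging the patch? The reporter coverslips will get identical cycling and should show nothing comparable. I'll plot threshold by cycle to look for a plateau, then try excised patches, which should open near the full-response value.

I want those checks because this behavior has little supporting evidence across mutants, and thresholds near my pressure ceiling may look artificially alike. My conclusion will apply to repeatedly stretched patches, since untouched neurons could behave differently.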